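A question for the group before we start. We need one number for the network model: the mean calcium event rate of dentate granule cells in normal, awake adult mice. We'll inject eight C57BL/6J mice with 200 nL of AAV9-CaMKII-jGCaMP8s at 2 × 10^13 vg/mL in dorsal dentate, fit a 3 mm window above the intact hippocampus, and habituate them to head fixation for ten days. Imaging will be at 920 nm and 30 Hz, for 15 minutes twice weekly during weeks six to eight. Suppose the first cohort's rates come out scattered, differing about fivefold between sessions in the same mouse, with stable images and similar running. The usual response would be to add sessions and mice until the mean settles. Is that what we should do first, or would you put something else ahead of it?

More sampling will settle the mean, but that helps only if the mice represent normal animals. Granule cells fire sparsely, so counting noise deserves consideration first. Assuming even 100 detected events per session, Poisson error would be about 10%, far short of fivefold, although bursting would increase it. Stable images and similar running argue against drift and locomotion. Ten days of habituation makes novelty less likely, though arousal can still vary. The window leaves the hippocampus intact and has had weeks to settle, while brief imaging twice weekly makes cumulative light damage a weaker candidate.

The injection is harder to dismiss. It delivers 4 × 10^9 vector genomes into a neurogenic region, where AAV can kill dividing progenitors and immature neurons in a dose-dependent way. Young granule cells help regulate inhibition of mature ones, so their loss could shift the very rate being measured. The indicator also buffers calcium, and weeks of strong expression can alter excitability. Heavy viral expression in hippocampus carries a risk of abnormal calcium waves or synchronous activity, and intermittent episodes could produce large swings between sessions despite stable images and ordinary running.

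The scatter does not prove any of this, and lost neurogenesis alone would more readily explain a bias than a fluctuation. However, every additional mouse would receive the same treatment, so a larger cohort could converge precisely on an abnormal value.

Validation of the preparation should therefore come first. Screen the existing raw movies for travelling waves and population bursts, and see whether they account for the extreme sessions. Then, even if the movies look clean, compare rates with a small virus-free cohort expressing a comparable indicator transgenically at modest levels, with matched windows and event detection. Confidence in this order is high, although the cause of the scatter remains uncertain. Until that comparison is made, the mean should stay out of the model.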